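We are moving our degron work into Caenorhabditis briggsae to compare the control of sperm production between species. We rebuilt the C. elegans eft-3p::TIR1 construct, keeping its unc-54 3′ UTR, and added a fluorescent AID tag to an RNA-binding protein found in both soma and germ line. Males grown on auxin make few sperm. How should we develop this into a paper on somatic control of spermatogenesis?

Start by measuring the protein in male germ cells under your auxin regimen. In C. elegans, this driver can degrade germline targets too, so your defect could originate there. Results are mixed between labs, and you must check your own species. Divide background-subtracted germline fluorescence by the corresponding value in tagged males lacking TIR1, taking background from untagged driver males. Then compare a validated germline-only driver with single-tissue somatic drivers. Claim somatic control only if somatic depletion reduces sperm while the germline protein demonstrably remains.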